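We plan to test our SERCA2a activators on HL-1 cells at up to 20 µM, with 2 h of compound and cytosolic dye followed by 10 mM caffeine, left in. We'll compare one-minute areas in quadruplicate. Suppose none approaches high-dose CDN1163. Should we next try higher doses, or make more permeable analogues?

You would be judging failure against a single benchmark, using a measure that mixes size with persistence. Anything that makes a signal linger wins that contest, whether or not it acts more strongly on the target.

CDN1163 has that advantage here. Besides lifting the peak, it prolongs half-decay dose-dependently from roughly 3 s to 50 s, possibly via the Na⁺/Ca²⁺ exchanger, whereas other activators stay at 3–5 s. You could end up redesigning compounds that already work.

Try reanalysis first, abandoning CDN1163 as the standard to match. Express peak minus baseline as a percentage of same-plate vehicle, where about 150% can be worthwhile. Measure half-decay in all wells, extending the recording to two or three minutes to capture slow ones. Set aside doses exceeding twice the vehicle time, as a rough rule, and rank the remainder by maximal amplitude.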